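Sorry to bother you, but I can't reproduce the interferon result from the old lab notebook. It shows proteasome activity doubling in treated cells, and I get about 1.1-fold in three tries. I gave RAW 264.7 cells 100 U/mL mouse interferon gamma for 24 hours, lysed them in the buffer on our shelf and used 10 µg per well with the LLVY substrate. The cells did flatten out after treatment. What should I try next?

I'd try a different lysis buffer first. Interferon gamma mostly changes the proteasome's composition, and detergent and high salt can strip the 19S and PA28 activators from the core, so a shelf buffer such as RIPA could hide a difference. The flattening suggests your interferon is working.

Split one control and one treated harvest between the shelf buffer and 50 mM Tris pH 7.5, 5 mM MgCl2, 1 mM ATP, 1 mM DTT and 10% glycerol, or the notebook's recipe if it gives one. Lyse the detergent-free samples by brief sonication on ice, leave out protease inhibitors, clear at 16,000 g for 10 minutes and assay the same day. Keep SDS out of the assay buffer too, since it activates 20S directly and can mask differences in activation.

Timing is the next possibility. Proteasomes turn over slowly, so add 48 and 72 hour treatments, each with its own untreated control, and seed lightly enough that the controls don't overgrow.

The assay could also be compressing the difference. Run 2.5, 5 and 10 µg with 100 µM substrate at 37 °C, read every two minutes and use the linear slope, which should scale with protein. Subtract wells preincubated for 20 to 30 minutes with 1 µM epoxomicin, because other proteases also cleave LLVY.

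Save some lysate to blot for β5i and PA28α, plus β1i if you can. If they haven't risen, try fresh interferon and lower-passage cells. If they have, and LLVY stays flat in both buffers at every time point, your 1.1-fold is probably right for these cells. RAW cells already contain immunoproteasomes, and swapping β5 for β5i needn't change total LLVY cleavage much. PA28 can also contribute little to the signal in macrophages, even in gentle buffer. Both effects vary with the cells and preparation, so check activity against blots of the same lysates. If only the blots change, Ac-PAL-AMC for β1i or Ac-ANW-AMC for β5i will be a better activity readout of induction. It's also worth checking whether the notebook's doubling came from a single experiment, and whether it was normalised to protein or cell number.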